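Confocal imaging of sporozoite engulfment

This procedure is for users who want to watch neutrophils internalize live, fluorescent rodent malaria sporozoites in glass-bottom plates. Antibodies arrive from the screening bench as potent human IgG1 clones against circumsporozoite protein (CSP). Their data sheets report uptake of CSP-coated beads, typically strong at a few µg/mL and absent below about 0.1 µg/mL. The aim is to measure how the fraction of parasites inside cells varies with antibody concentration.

1. **Make the data sheet's lowest active dose roughly your highest dose.** Prepare 125, 25, 5, 1, 0.2 and 0.04 ng/mL. This is the critical step, because live sporozoites can be engulfed efficiently at a tenth of the bead threshold or less. Copying the bead doses probably overshoots, whichever instrument records the result. Dense native CSP may cluster Fc receptors better than coupled protein does, but that explanation is unproven.

2. **Standardize the wells.** Use about 10,000 parasites in a fixed volume, because dilute antibody can be depleted. Estimate IgG molecules per parasite as 4 × 10⁶ × concentration in ng/mL × volume in µL ÷ parasite count. Moving to a larger chamber volume changes this supply.

3. **Use parasites from one tissue.** Midgut forms tend to be ingested more readily than salivary gland forms, which could mimic a dose effect.

4. **Coat the parasites, then add cells.** After 25 minutes with antibody at 37°C, add one neutrophil per parasite. Centrifuge to bring them into contact and incubate for 25 minutes more. Collect z-stacks to distinguish internalized parasites from attached ones.

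5. **Image controls alongside.** Wells lacking antibody define background, and an Fc-silent N297G variant should match them. Anti-human IgG staining of spare parasites confirms opsonization.

6. **Check top-dose viability without neutrophils.** Some antibodies kill directly at hundreds of ng/mL, and killing can be strong at microgram doses. Your images could otherwise show the clearance of dead parasites.

7. **Let the first session set the next.** Support for these doses is limited, and they may not suit weak antibodies or sera. Move down if engulfment is high throughout. Move up, watching viability, if it is still increasing at the top. Once the midpoint is bracketed, add closer doses around it.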